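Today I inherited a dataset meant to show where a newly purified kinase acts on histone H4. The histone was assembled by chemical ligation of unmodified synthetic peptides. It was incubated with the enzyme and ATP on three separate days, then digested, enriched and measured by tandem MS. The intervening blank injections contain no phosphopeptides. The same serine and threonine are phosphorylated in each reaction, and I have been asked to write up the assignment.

My first question is whether anything besides the enzyme preparation could have supplied these phosphates. With a histone expressed in bacteria, I would worry about modification in the host or a kinase that came through the purification. Either could give sporadic sites after enrichment. I would then require a reproducible rise over at least three identically processed histone-plus-ATP controls. Findings on that background vary between laboratories, so anyone using expressed protein should check their batch.

This histone, however, was built chemically from unmodified peptides. There was no host to phosphorylate it or contaminate it with enzymes, and the blanks show no carryover. I can read the results in the ordinary way.

I will apply our standard identification threshold, inspect the site-determining ions and pool the peptides covering each residue. I will also note any gaps in coverage. If the spectra hold up, I will write that this kinase preparation phosphorylates both residues in vitro, in three of three reactions. I will make no claim about preference or about what happens in cells.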